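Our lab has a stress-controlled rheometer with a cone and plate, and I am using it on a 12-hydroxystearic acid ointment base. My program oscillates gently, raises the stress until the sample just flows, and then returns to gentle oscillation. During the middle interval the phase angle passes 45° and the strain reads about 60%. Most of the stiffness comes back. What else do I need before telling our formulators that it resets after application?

Your chosen stress produced only 60% strain, whereas smearing ointment imposes many times that. A phase angle above 45° shows flow, but much of the fibre network may remain, so healing could be far worse in use.

Switch to strain-targeted oscillation and test fresh samples at 100% and 700%, checking the amplitude actually reached. Shear each for 10 minutes, probe gently for 50, and divide final by initial G′. Report both, emphasising the severe result, after excluding slip and ejection. Support for 700% is limited, so try intermediate amplitudes to locate any decline.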